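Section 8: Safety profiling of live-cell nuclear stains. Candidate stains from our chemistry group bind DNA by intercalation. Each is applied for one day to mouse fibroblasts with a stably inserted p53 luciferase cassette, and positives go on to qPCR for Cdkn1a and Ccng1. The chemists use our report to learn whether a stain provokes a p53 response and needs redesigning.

1. Run both assays in parental and matched Trp53-knockout cells. This step matters most, because histone eviction can induce the cassette and native genes without p53, making their agreement inconclusive.
2. Use pooled clones and blot for p53 after drug exposure, since resting levels are too low to prove its absence.
3. Put etoposide and aclarubicin on every plate. The first preserves nucleosomes and should need p53, while the second disrupts them and should not. These controls also check whether the effect holds in our mouse cells, as the human evidence is limited and mixed.
4. Space doses tightly, because a response may peak within a roughly threefold range.
5. Record treated/vehicle and treated minus vehicle on a per-cell basis. Knockout baselines can fall hundreds of times, so confirm that they clear background.
6. Report p53 dependence when knockout eliminates induction. Otherwise, report an independent component and look for loss of the micrococcal nuclease ladder, with comet assays in parallel, so that the chemists know which kind of damage to address.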